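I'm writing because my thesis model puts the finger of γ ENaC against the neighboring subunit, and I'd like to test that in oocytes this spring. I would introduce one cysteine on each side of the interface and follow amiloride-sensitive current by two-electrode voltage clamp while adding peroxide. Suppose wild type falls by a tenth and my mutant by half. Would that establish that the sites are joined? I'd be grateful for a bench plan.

That difference would not establish it. ENaC in oocytes can become substantially more sensitive to peroxide through just one engineered cysteine, and the resulting loss does not reverse with DTT. Some positions do this and others do not, so the most valuable addition to your experiment is each of your two mutations on its own.

**Prepare four groups.** Inject oocytes for wild type, the γ single mutant, the partner single mutant and the double mutant. Make the DTT fresh on the day.

**Treat them identically.** Hold at −100 mV and wait for the baseline to settle. Run in 0.045% peroxide for 3 minutes, rinse for 1 minute, and follow with 10 mM DTT for 2 minutes. Always finish in 10 µM amiloride.

**Calculate the fraction remaining.** Use (current after treatment − current in amiloride) / (baseline current − current in amiloride), once after the rinse and once after DTT.

**Read the singles first.** If both resemble wild type, stay with peroxide and look for additional loss in the double that DTT restores. If either loses more than wild type and stays low in DTT, peroxide is giving you inhibition that does not need the pair.

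**Replace the oxidant when that happens.** Take fresh oocytes from all four groups and apply 1 µM copper sulfate for only 40 seconds. Rinse, give 10 mM DTT for 1 minute, and add amiloride. This largely avoids the problem at mouse αE557C/γQ398C, and it gives you a starting dose and time for your sites.

**Judge the copper response.** It must need both cysteines, persist through the rinse and reverse in DTT. Otherwise, adjust the dose or choose another reagent or pair. Describe a passing result as copper-induced linking, since incomplete linking or a metal bridge may make its size differ from that of a full disulfide.

For your first session, inject all four groups from the same batch of oocytes, run peroxide and DTT, and reserve untreated oocytes from each group for copper.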